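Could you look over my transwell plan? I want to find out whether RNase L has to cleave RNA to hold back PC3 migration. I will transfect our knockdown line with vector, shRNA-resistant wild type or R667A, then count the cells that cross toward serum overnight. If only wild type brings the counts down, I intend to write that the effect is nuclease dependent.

Add a Y312A arm before you start. This substitution alters a contact with the activator 2–5A, and it restores suppression of migration in depleted PC3 cells where R667A does not. Neither mutant shows rRNA cleavage in poly(I:C)-stimulated HeLa cells, so your conclusion could depend on which one you happened to pick. Y312A is the lone example, however, and cannot overrule R667A by itself.

Keep some cells from each transfection to confirm that failing mutants are expressed as well as wild type, and to assay rRNA cleavage after poly(I:C). Y312A could have weak or selective activity in PC3. Replace any rescuing variant that still cuts.

Then compare vector, wild type and residues 1–335 in knockout cells, which excludes help from endogenous enzyme. This fragment keeps the ankyrin repeats and lacks the nuclease domain. Its effect on migration is still open, and failure would prove little.

Write "dispensable" only if a mutant rescues with no detectable cleavage and the fragment also rescues the knockout. If every inactive mutant fails, describe nuclease dependence as plausible but unproven.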